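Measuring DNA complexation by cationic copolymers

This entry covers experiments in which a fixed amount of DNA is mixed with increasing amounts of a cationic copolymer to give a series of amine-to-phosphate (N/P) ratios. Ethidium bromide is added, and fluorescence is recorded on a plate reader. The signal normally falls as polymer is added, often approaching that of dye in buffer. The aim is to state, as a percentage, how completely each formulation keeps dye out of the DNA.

Give every polymer concentration its own blank before quoting a percentage. Poly(N-isopropylacrylamide)-graft-PEG-block-polylysine copolymers can quench ethidium fluorescence by about a quarter with no DNA present. Subtracting dye alone then removes too much, and a well that seems to have reached background may still hold substantial accessible DNA.

1. Prepare a DNA-free partner for each polymer at each N/P ratio. Match polymer concentration, dye, buffer, incubation and any heating, because the blank must reproduce that sample's background.
2. Read dye alone (B), free DNA with dye (D), polyplexes with dye (S) and the partner wells (P) on one plate, so that all readings share a scale.
3. Calculate the quenched fraction, q = 1 − P/B, at each concentration. The estimate of a quarter is preliminary and its mechanism is unknown, so you need your own value. Dye alone is an adequate blank only if q is zero within error throughout.
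4. Calculate relative fluorescence as 100 × (S − P)/(D − B). The denominator keeps B because the free DNA well contains no polymer. Using B in the numerator lowers the answer by 100 × qB/(D − B) percentage points, which matters most with high background and little remaining signal. Replicates all share this bias.
5. Check that the corrected curve plateaus, since a continuing fall means exclusion is still increasing. Raw readings below B suggest quenching, but their absence does not rule it out.
6. Confirm binding by gel retardation, because the subtraction is approximate. Bound and free polymer may quench differently, and intercalated dye may also be dimmed.
7. Report relative dye accessibility, and assess compactness by light scattering, because loose particles can also exclude dye. Quenching does not itself mean that a polymer complexes DNA poorly.

If the partner wells were omitted, give only a provisional range and repeat the plate before claiming complete exclusion.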